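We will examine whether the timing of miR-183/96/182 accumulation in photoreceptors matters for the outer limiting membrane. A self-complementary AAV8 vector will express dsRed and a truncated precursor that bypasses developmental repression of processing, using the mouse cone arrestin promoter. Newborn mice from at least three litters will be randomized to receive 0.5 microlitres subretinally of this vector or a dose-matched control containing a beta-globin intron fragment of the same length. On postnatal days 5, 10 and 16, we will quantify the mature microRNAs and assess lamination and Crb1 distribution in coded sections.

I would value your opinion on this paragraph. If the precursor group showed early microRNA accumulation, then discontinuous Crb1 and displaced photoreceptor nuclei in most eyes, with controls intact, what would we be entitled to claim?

Cone arrestin promoter specificity is best established in mature retina, whereas you are injecting tissue that still contains progenitors. Leakage into Müller glia would matter because they help build the outer limiting membrane. However, AAV8 favours photoreceptors and pigment epithelium, dividing progenitors dilute its episomes, and the promoter further restricts expression. Enough glial expression to disrupt most eyes seems unlikely, and dsRed in your sections will let you check. Some rod expression is more plausible, so say "photoreceptors" rather than "cones".

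Your control covers injection injury, capsid and dsRed, but produces no hairpin. Excess microRNA, or competition for the processing machinery, could therefore contribute. This becomes a serious alternative if levels in transduced regions greatly exceed those of mature retina. Photoreceptors normally handle very large amounts of this cluster, so levels near that range would make overload less likely.

You could claim that premature miR-183/96/182 accumulation, driven by a photoreceptor-targeted vector, is sufficient to disrupt Crb1 continuity at the outer limiting membrane and displace photoreceptor nuclei. That supports a role for the normal developmental delay. It would not show that Crb1 is a direct target, and claiming that timing alone is responsible would require comparable expression, started later, to leave the membrane intact.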